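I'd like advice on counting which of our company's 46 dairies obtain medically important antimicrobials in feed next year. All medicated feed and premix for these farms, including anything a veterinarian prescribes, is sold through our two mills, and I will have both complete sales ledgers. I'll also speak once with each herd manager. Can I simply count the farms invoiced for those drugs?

Yes. Invoice counts fall short when herds can buy premix straight from a veterinarian, and a matching interview does not rule that out. On your farms, however, every sale goes through two mills whose full ledgers you hold, so clinic records have no extra buyers to reveal.

Filter the year's invoices for medically important ingredients, leaving out feeds that contain only ionophores, and count each farm once. Describe the result as farms that obtained the drugs, since invoices don't prove feeding. Go ahead and report that number out of 46.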